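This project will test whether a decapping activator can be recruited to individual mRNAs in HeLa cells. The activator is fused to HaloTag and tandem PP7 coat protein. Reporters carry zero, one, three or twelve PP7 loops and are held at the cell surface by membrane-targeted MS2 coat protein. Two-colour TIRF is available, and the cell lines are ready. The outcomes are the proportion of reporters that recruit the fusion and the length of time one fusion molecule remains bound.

We will obtain the two outcomes from separate recordings. Although its in vitro affinity is nanomolar, tandem PP7 coat protein exchanges on a cellular loop within seconds. Slow imaging with gap filling would merge successive molecules, and requiring continuous overlap would reject functional reporters. Our planning value is a mean dwell of 3.6 s, which is not established for this fusion or these cells.

Recruitment will be measured after labelling with 100 nM far-red ligand. We will acquire 500 ms protein and 300 ms RNA exposures every 2 s for 5 min. An mRNA will be positive if it shows at least one colocalisation lasting 8 s. Fractions will be reported for cells with more than 15 mRNAs, with the zero-loop reporter defining background. They will not be interpreted as time occupied.

Dwell will be measured only on the one-loop reporter, because visits overlap on arrays. We will use 1 nM ligand, 100 ms exposures and an initial interval of 0.3 s, adjusted after a pilot to a tenth of the mean dwell or less. Traces will be divided into on and off states with minimal bridging.

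For an exponential distribution, we will estimate the mean as τ = Σ(t − t₀)/n. Here t is each observed duration, t₀ is the shortest reliably detected duration, and n is the number of observed departures. The sum covers visits lasting at least t₀, including those cut short by the end of a track. The 8 s criterion will not apply, since it would retain only exp(−8/3.6), or about 11%, of visits. Off times will not be converted to affinity, because they depend on concentration and labelling.

We will interpret signal loss as dissociation if the RNA remains visible, dwell changes little across an eightfold range of laser power, and a loop with roughly tenfold weaker affinity shortens visits.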